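Verify the baseline of a FRET tension sensor

In FRET tension imaging, stretching a sensor lowers FRET and lengthens donor lifetime. Headless or tailless controls therefore usually read shorter than full-length sensors, but assuming that they mark zero force is unsafe. In mouse embryos, two nuclear envelope sensors read shorter than their truncated controls, yet shorten further when contractility is inhibited. A reversed order alone does not show that a sensor has failed or is compressed.

Compare sensor and control means under identical conditions. Do not rely on spread, because a working sensor and its control can vary equally. Confirm that the control localises like the sensor and stays stable across the regions you compare. This supports regional sensor differences, although a reversed control can pass both tests.

Include a donor-only reference, which defines zero FRET, and establish force dependence by perturbation. For mouse embryos, start with 5 µM Y-27632 for 1 h in roller culture, alongside vehicle. These comparisons demonstrate FRET and a response to relaxation even with a reversed baseline, but give only relative tension.

In tissue, separate the very fast initial decay, probably autofluorescence, from the sensor's lifetime. One workable way is to fit the whole field with a bi-exponential (mono-exponential if sufficient) convolved with a Gaussian instrument response, using Poisson likelihood. Then hold any fast lifetime and the instrument response fixed while fitting each nucleus.

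The cause of the reversal is unknown. The controls may be trapped partly stretched, through module position or unintended attachments. Alternatively, full-length sensors may gain FRET from clustering or fluorophore orientation, in which case changes in clustering could mimic tension changes. The comparisons above expose a mismatched baseline either way.

To check your own system, image sensor and control with vehicle and a relaxing drug, and accept the baseline when the control reads shorter and stays steady while the sensor moves even partway towards it. If the order is reversed but only the sensor responds, report within-sensor differences; if neither responds or both shift alike, do not yet infer tension.

The reversal occurs with NEMP1 and nesprin-2G sensors sharing an mTFP-Venus module, measured by lifetime imaging in E9.5 mouse limb bud. Truncated controls show the expected higher FRET in embryos for Xenopus E-cadherin (lifetime imaging), zebrafish VE-cadherin (ratiometric; control often mislocalised) and Xenopus vinculin (crude intensity ratio). For an untested sensor, expect the usual order but verify it.

By default, run truncated, donor-only and relaxation controls together, and report relative differences within each sensor until its baseline is verified.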